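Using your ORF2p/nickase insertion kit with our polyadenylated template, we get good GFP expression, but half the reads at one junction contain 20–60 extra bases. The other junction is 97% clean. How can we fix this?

My best bet is priming on the poly(A) tail, and the first fix to try is a longer primer binding site. ORF2p favors poly(A) and tolerates mismatched primers, so the genomic flap can apparently start on the tail despite a perfect match at your binding site. That leaves a variable insertion at the first-strand junction while the other stays clean and GFP still works.

You can check with the reads you already have. Pull out the extra bases from 20 to 50 of them and compare them with your full transcript, guides and target locus. At the junction corresponding to the template's 3′ end, look for the sequence lying between the binding site and the tail, often with a run of A or T or a second copy of the site.

If so, and your 3′ binding site is short, extend it to about 30 nt and remove any unnecessary spacer before the tail. Much longer sites, around 50 nt, can reduce efficiency. Expect fewer errors rather than none, and since the best length may vary by locus, run your current template alongside.

If the site is already about 30 nt or errors persist, try another guide on that side. You could also test short-tailed (about 15 to 20 As) and untailed templates transcribed from PCR products, trying the untailed one at a twofold higher dose too. Because poly(A) stabilizes RNA and recruits ORF2p, yield may fall sharply. Keep the tails on the enzyme mRNAs, and on your template if it also encodes ORF2p.

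If the extra bases match vector sequence beyond the 5′ homology, the cause is read-through, and you should move the transcription start up to that homology. If they duplicate the target or binding site with no tail or spacer sequence, the new strand may be being joined without annealing properly, so check that the homology matches the nick exactly and try another guide on that side. Guide scaffold sequence would also be a reason to change or reduce that guide.

Sequence both junctions about a week after transfection, since a redesign can disturb the clean one, and choose the design giving the most precise insertions rather than the most GFP. If you only need a few correct lines, cloning your current pool may be faster. Screen about 24 GFP-positive clones and sequence the entire insert in those with clean junctions.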